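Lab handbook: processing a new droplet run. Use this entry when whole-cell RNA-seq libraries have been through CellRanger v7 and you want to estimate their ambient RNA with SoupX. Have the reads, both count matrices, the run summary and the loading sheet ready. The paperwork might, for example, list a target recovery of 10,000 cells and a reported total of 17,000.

A total far above target suggests empty droplets among the calls, which can exaggerate contamination severalfold.

1. Plot a log-UMI histogram, because a separate low peak supports that suspicion.
2. If one appears, set `--force-cells` about 20% above target to limit the surplus.
3. Increase it if the peak disappears, since good cells may be missing.
4. Drop barcodes below that library's trough, unless distinctive markers identify real cells.
5. Recluster and run SoupX with all raw droplets, which supply the ambient profile.
6. Confirm stability at nearby caps, because the margin is only lightly tested.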